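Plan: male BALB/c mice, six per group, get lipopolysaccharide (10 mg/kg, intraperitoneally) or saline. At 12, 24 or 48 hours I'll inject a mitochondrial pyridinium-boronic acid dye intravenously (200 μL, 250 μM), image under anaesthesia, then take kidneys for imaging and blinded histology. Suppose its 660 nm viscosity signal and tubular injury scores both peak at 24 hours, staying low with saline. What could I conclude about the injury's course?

I could conclude that tubular injury builds between 12 and 24 hours and is easing by 48, with the viscosity signal tracking it. The true peak could lie on either side of 24 hours, since I sampled only three times.

Could the dye itself be harming the kidneys? The dose is 50 nmol per mouse, roughly 1 mg/kg, given only shortly before collection, which leaves little time for visible tubular damage. Saline mice receive it too and their scores stay low. The dose is also identical at every time point, so it offers no good explanation for a rise and fall. The blinded histology therefore supports a time course driven by lipopolysaccharide.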